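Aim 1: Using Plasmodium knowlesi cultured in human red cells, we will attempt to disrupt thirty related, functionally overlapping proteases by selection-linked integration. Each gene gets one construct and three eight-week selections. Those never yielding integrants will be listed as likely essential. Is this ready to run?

Colleague's comment: The plan searches many cases for a few exceptions without knowing how often ordinary cases mimic them. Mimics can then outnumber the real thing. Genotyping nuclei from amplified transcripts, for instance, can turn up mutants in lineages that should have none, possibly through amplification and barcode errors.

Here, poor constructs would make dispensable proteases look essential. In P. falciparum, roughly a sixth of dispensable genes can resist repeated selection. I suspect something similar in your species, but the rate needs measuring.

Before starting, add known dispensable targets, and multiply their failure rate by thirty to estimate how many failures could be technical. Report every resistant protease as undetermined. Reserve "essential" for those whose conditional excision, confirmed by PCR, halts proliferation while mock-treated controls keep growing over about four cycles.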